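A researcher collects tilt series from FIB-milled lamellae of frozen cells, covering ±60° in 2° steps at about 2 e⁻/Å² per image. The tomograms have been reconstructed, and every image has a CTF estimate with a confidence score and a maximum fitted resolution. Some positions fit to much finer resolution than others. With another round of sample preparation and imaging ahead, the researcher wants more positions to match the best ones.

**Question 1. Would switching to 6° steps, and so roughly tripling each exposure, extend the fits?**

It probably would not. More electrons reduce shot noise and raise the confidence score, but between about 1 and 9 e⁻/Å² the fitted resolution of an untilted lamella image changes little. It follows local thickness instead. A likely explanation is that different depths lie at different defocus values, so their outer Thon rings cancel however long the exposure.

**Question 2. What should the researcher do with the existing data, and then at the mill?**

The aim is to find out how much thinner to mill. From each series, the researcher should pick the image at zero tilt relative to the lamella plane and list its score and fitted resolution separately. The next step is to measure local thickness in each tomogram and plot fitted resolution against it. The thickness that delivers the required resolution becomes the target for milling or for choosing areas. About 180 nm is a sensible first ceiling for averaging, although it is no established CTF threshold.

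Because the relationship is a correlation, the new lamellae must be checked both for reduced thickness and for fits that reach further. Doses should be compared only at matched thickness, and a better score alone does not count as success. Dose might still matter at high tilt, below 1 e⁻/Å² or in thin purified samples.

**Question 3. How should the tilt increment then be chosen?**

It should serve alignment and averaging. Over ±60° there are n = 120/increment + 1 images sharing the total dose. Finer steps tend to help patch tracking, while per-particle tilt refinement appears to prefer stronger exposures, and ribosome template matching suffers at 5° and above. A good default is 3°, which divides 123 e⁻/Å² into 41 images of 3 e⁻/Å².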